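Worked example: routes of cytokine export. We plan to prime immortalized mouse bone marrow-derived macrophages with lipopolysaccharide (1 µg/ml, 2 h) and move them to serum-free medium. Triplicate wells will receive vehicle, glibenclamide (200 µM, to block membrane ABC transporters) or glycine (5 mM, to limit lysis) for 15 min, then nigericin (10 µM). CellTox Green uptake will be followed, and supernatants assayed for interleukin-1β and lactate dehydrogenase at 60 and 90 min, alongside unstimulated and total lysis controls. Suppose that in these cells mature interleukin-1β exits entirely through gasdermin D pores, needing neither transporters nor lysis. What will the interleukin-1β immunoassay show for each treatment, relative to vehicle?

The immunoassay measures how much interleukin-1β reaches the medium, which depends on cleavage and pore formation as well as on the exit route. If the treatments touched only transporters and lysis, your supposition would predict the same signal in all three groups.

The difficulty is that glibenclamide, also called glyburide, inhibits NLRP3 activation, and 200 µM is within the range used for that purpose. You are adding it before nigericin, which works through NLRP3. Less caspase-1 will be activated, so there will be less mature cytokine and fewer gasdermin D pores. Serum-free medium also leaves little albumin to bind the drug. Release would therefore fall substantially even if ABC transporters played no part at all.

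Could glycine also suppress activation? It would have to reduce caspase-1 activity or pore formation appreciably, but at 5 mM it acts downstream, preventing NINJ1-dependent membrane rupture while leaving the pores open. Preserved CellTox Green uptake would confirm this.

A smaller concern is that many immunoassays partly detect pro-interleukin-1β, which spills from lysed cells. Glycine could trim that contribution without affecting mature cytokine export. The precursor is usually detected much less efficiently, so I would expect a modest difference at most.

At both 60 and 90 minutes, expect interleukin-1β to be close to vehicle with glycine and markedly lower with glibenclamide. Glycine should lower lactate dehydrogenase release while sparing dye uptake, whereas glibenclamide should lower both, revealing its upstream action. Do not read that reduction as evidence for transporter-mediated export. Blot cells and supernatants for cleaved caspase-1, gasdermin D and 17 kDa interleukin-1β, and test transporters by genetic removal or with an NLRP3-independent trigger after confirming that processing is intact.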